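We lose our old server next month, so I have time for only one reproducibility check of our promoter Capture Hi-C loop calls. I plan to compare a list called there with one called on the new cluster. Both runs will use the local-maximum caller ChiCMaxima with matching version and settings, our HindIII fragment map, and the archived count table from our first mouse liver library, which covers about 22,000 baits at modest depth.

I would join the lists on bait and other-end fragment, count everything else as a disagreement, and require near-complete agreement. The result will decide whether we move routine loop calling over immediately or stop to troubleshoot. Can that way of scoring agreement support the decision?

Exact matching could be harsh on a local-maximum caller. At modest depth, a few reads can move a summit to the neighbouring HindIII fragment, and your join would score essentially the same loop as one loss and one gain. That would matter between biological replicates or resampled libraries, although findings on such shifts differ between labs. Both of your runs, however, read the same archived count table, so its sampling noise is identical on the two machines. Smoothing those counts and finding their maxima are deterministic operations, which should return the same fragments with the same version and settings.

Sparse counts can also produce ties or nearly flat peaks, where rounding or a different R dependency might tip the choice. I would expect rounding alone to affect few calls, which near-complete agreement allows for. If many moved, the new environment would be materially changing your output, and you would want to know. Allowing a window of neighbouring fragments could hide that, along with an off-by-one coordinate error.

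The fragment map also supplies the identities on which you join, but because it is shared, the same bait and other end should have the same keys in both lists. Counting all unmatched entries as disagreements catches both lost and added calls.

Finally, one modest library might seem a thin test, but about 22,000 baits give the smoothing and thresholding a large range of profiles to work on. Agreement will not show that the loops are biologically real or test the steps upstream of the count table, but your decision concerns moving the loop calling, which is the step this exercises.

Your scoring can therefore support the decision, so run the comparison as planned. Move over if exact agreement is near-complete, and stop to troubleshoot if it is not.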